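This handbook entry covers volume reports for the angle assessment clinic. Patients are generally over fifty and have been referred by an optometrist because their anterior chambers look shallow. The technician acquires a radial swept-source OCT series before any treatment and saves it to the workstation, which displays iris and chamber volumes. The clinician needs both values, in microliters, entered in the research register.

1. Extend the iris root to the ciliary body junction on all slices. Pigment conceals this heavily weighted peripheral tissue, and displayed iris volumes can be about a tenth low despite excellent images.
2. Complete the pupil margin and posterior pigment epithelium, because their faint borders also get clipped.
3. Reset the recess to its apex and adjust the anterior lens boundary. These define the chamber, although its overestimate is usually just 1% or so.
4. Obtain a second reader's approval, since root position is uncertain.
5. Compute V ≈ (π/N) Σ(A × r) over both halves of all N evenly spaced full-width slices. Each area A is weighted by its centroid's distance r from the scan axis because outer tissue sweeps a larger ring.
6. Expect the iris to gain around 3-3.5 µL. Review any loss, or any chamber change exceeding a few percent, as a possible tracing error before registering the values.
7. Log original and edited volumes to establish local offsets. The expectations above may not transfer to other software, operated eyes or iridotrabecular contact.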